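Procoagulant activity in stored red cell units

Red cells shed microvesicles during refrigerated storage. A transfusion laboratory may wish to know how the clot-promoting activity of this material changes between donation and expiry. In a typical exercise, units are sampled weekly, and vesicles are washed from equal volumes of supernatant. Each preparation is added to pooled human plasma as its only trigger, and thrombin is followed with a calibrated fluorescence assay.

Simply omitting corn trypsin inhibitor and phospholipid is insufficient for weak preparations. The plasma's tissue factor pathway inhibitor (TFPI) damps them, producing late, erratic curves that may never finish. An unfinished curve has no calculable endogenous thrombin potential, and its peak is overestimated because the alpha-2-macroglobulin correction is missing. Discarding such curves removes the bottom of the range.

The essential step is to block TFPI. Because it also inhibits factor Xa and early prothrombinase, blocking may help even vesicles without tissue factor.

1. Collect the pool in low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, so that blanks stay flat. Discard the first tube. Omit corn trypsin inhibitor, which suppresses the vesicles' contact-pathway signal.
2. Spin at 2,000 g for 15 minutes at room temperature, pool, spin again and freeze aliquots at −80°C.
3. Incubate thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Start at 100 µg/mL, and titrate against weak samples and blanks.
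4. Combine 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin, in duplicate. Use identically treated plasma for calibrators and blanks. Add no phospholipid, which masks differences.
5. Warm for 10 minutes, add calcium and fluorogenic substrate, and record for 90 minutes.
6. Before running the full series, confirm that treated blanks stay flat and the weakest samples finish. Then compare peak thrombin across weeks.

Support for this procedure is limited and comes from circulating vesicles, so the final check matters particularly for stored units. Tube choice is less directly supported than blockade, and any substitute tube should be tested with treated blanks. The result describes isolated vesicles with a natural brake removed and does not predict thrombosis in a recipient.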